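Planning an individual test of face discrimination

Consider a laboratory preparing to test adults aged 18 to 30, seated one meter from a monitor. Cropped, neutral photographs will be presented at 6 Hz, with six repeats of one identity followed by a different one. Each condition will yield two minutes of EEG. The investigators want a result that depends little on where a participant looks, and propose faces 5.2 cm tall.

The proposed faces subtend about 3°. Although this brings every feature close to the center of gaze, it also weakens the identity response. Most young adults then reach significance at certain fixation positions only, so normal observers can appear deficient. The base response is almost always significant, which makes such faces adequate for confirming visual synchronization alone.

Identity detection improves with size up to roughly 6.7°, and heights from there to 12° are suitable. For viewing distance d and visual angle θ, the required height is h = 2d tan(θ/2). At one meter, the range is 11.7–21 cm.

The response is measured over pooled occipitotemporal electrodes by summing harmonics one to nine of 6/7 Hz, without the seventh. It counts as detected when z exceeds 1.64 relative to neighboring bins. Because misses occur even at suitable sizes, a failed condition is repeated, and a second failure calls for two recordings at each of several other positions.

This laboratory should display faces about 15 cm tall and, if only one position is feasible, place fixation just below the nasion.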